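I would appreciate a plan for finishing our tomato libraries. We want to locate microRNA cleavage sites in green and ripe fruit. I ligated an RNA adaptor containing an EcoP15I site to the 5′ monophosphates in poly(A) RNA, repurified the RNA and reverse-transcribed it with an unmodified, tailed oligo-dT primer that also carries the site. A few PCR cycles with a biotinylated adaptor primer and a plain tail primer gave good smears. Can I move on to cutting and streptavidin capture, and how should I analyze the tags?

The detail that matters is that your 5′ adaptor was attached by RNA ligase before any cDNA was made. You can go ahead with your present primer and samples.

A similar workflow, in which a template-switching oligo supplies the adaptor, can accumulate byproducts containing the oligo-dT primer's sequence. The suspected cause is that the enzyme copies that primer and jumps onto the switching oligo, creating something that is captured and amplified like a tag. There I would order both oligos with 5′ biotin-TEG, although the evidence is slight. Your reaction had no switching oligo, and biotin on your oligo-dT would serve no such purpose.

Finish the libraries in the normal way.

1. Clean up the PCR products, since leftover biotinylated primer competes for the beads.

2. Digest with EcoP15I in its recommended buffer with ATP. This leaves roughly 25 bases of transcript joined to your adaptor.

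3. Collect those fragments on streptavidin and wash away the rest.

4. Ligate the second adaptor, giving it two degenerate overhanging bases at the 5′ end to pair with the cuts.

5. Amplify from the two adaptors just enough to see a band. Purify the product of the predicted length, keeping clear of adaptor dimers.

6. Sequence, trim and map to tomato transcripts. Record the first transcript base after the RNA adaptor, which marks the original monophosphate end.

7. Scale each position's count to a million mapped tags, and plot the values along each transcript.

8. Look for sharp peaks opposite the bond between nucleotides 10 and 11 of a complementary microRNA. General RNA decay also leaves monophosphates, so require a peak to stand above its surroundings and recur in biological replicates.

When comparing green and ripe fruit, check target abundance too, because a taller peak can simply reflect more transcript.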